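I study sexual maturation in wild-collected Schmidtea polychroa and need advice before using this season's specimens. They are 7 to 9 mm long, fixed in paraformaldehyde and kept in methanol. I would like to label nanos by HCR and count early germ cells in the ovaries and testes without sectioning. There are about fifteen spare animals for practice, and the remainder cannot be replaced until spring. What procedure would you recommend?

The decisive step is a 30-minute bath in DEEP-Clear S1 at 37°C, once you have rehydrated and bleached the animals. Keep it even if they look colorless. In small S. mediterranea, it makes labeling much stronger per cell and more uniform at depth. The customary proteinase K treatment largely just extends how far labeling reaches, and pairing it with S1 brings no advantage.

Next, wash in SSCT, prehybridize for 30 minutes and hybridize for two hours with 10 nM probes, both at 37°C. Remove unbound probe with four 30-minute washes at about 23°C. Relative to washing at 37°C, this raises signal around threefold. Amplify overnight at room temperature with each hairpin at 60 nM, then wash, post-fix, quench and wash again. Choose 80% glycerol or Fluoromount-G for the slides, as Scale S4 would leave you with no HCR fluorescence.

Your species and size fall outside the available evidence. Divide the spares among S1, digestion and no pretreatment, and compare single planes through the gonads at identical settings. Because cool washes lower stringency, include no-probe and nanos-depleted controls.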